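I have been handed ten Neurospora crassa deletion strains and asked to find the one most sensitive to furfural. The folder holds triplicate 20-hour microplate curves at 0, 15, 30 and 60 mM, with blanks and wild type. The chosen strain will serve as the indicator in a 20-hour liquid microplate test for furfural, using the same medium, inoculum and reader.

Do I need agar too? I would if sustained hyphal growth mattered, or if I were declaring genes irrelevant to tolerance, because optical density can miss sensitivity that colonies reveal. But this strain will only be used in wells under the conditions already measured. A defect confined to agar would not make it a better indicator.

I will use the curves as they are. After subtracting blanks and initial readings, I will calculate lag delay and 1 − treated/untreated final absorbance separately at each dose. Then I will pick the strain that grows well untreated and responds most strongly and consistently relative to wild type.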